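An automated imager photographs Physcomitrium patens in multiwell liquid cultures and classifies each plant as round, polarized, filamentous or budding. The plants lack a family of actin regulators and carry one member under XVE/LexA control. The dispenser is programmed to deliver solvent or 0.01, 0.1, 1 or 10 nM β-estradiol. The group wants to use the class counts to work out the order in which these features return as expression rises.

The gap between 0.1 and 1 nM stands out, because several moss rescue transitions can fit inside it.

Suppose activity rises with dose, and each feature appears once activity passes its own requirement. Each then has a threshold dose. Two features with thresholds a and b can be ordered only if some tested dose d satisfies a ≤ d < b. A series with step ratio r guarantees this within its range when r ≤ b/a. Since b/a can be about two, tenfold steps can merge states however many plants are imaged.

Therefore, dispense 0, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM. Evidence for this placement is limited, so recentre with twofold steps where classes change.

Sensitivity also varies between lines, so add 1 µM before inferring saturation or failure. If it increases expression or rescue, fill in from 1 nM to 1 µM.

The argument requires only the order of doses. Rank features from the images, since RT-qPCR may not resolve low induction, and even saturated expression may remain below the wild-type family total.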